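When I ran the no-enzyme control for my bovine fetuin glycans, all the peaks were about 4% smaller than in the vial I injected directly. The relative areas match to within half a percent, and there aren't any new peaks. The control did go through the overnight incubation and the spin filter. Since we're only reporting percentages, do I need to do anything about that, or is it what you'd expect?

That's what you'd expect, and you don't need to do anything about it. Recovering about 96% after an overnight incubation and a spin filter is good. A little sample stays on the membrane and tube walls, and small differences in pipetting, final volume or injection can account for a few percent by themselves.

Because every peak fell by about the same proportion, the loss cancels when you express each one as a percentage of the total area. There's no correction factor to apply and no reason to repeat the run. Recovery would only enter the calculation if you later wanted absolute amounts, in which case you'd add an internal standard before the incubation.

The control also tells you something useful. Fetuin glycans are heavily sialylated, so the main risks from this handling are losing sialic acid or selectively retaining the more highly charged glycans on the filter. Either would change the relative areas, typically shrinking the tri- and tetrasialylated peaks compared with the less sialylated ones. With agreement to within half a percent and no new peaks, you have no sign of either.

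Go ahead with your digests, and compare them with this control, since it has had the same handling. Keep the integration settings consistent across the set so that small peaks near the threshold are treated alike. For the methods, it's enough to say that incubation and filtration without enzyme gave about 96% recovery and left the relative peak areas unchanged to within half a percent.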